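Fluorescent capsule sugars from group B Streptococcus are supposed to reveal which B cells have antibodies against them. They also stick to other B cells, probably through receptors for sialic acid. Demanding that a cell bind the probe in two colours doesn't help, since those cells bind both.

I think of them alongside neurofilament-M, long used to count ganglion cells in chick retina. Early on, other young neurons make it as well, so a general change in neuron production can pose as a change in ganglion cells. Both measurements faithfully track a broader group than the one named.

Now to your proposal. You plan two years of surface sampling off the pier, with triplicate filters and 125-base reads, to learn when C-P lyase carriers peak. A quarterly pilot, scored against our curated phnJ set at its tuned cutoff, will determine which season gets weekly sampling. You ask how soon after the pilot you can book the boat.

Your calendar depends on one label staying exclusive as the community changes, and whenever others share a label, their comings and goings enter the curve. For you, phnJ is the probe, and bits of unrelated proteins are the likely bystanders. You could overestimate carriers and spend your weekly trips following someone else's bloom, with all three filters in agreement.

Even with references and cutoffs like ours, ocean phnJ can be about ten times as abundant as its obligate partner phnI, and show the opposite depth trend. Whether seasons also mislead is something your pilot must establish.

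Please leave time to score it for phnI and phnM as well. Normalise each for length, copy number and single-copy gene abundance, look for ratios near one, and tabulate the taxa by season. Where a lineage is plentiful for one gene and missing for another, recalculate without it. Book the boat once all three agree on the level, the organisms and the peak.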